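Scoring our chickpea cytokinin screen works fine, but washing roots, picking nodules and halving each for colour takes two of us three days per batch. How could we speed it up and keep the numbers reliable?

I'd drop the colour scoring. Cytokinin can make chickpea form pseudonodules that turn pink inside without rhizobia, inflating your infected counts. Instead of picking every nodule, photograph each washed root system spread in a tray of water, with a label and scale, and count later in Fiji.

- Section about ten nodules per plant, chosen randomly across crown and laterals, whatever their size or colour. Stain with 0.05% toluidine blue at pH 4.4 and score blind for large infected cells with dark purple contents. Multiply each plant's total by its infected fraction.
- Razor sections save time, provided they distinguish your references: uninoculated plants given cytokinin and inoculated plants given solvent.
- Grow in coarse sand or calcined clay, which rinses off quickly, and soak the next pots while washing.
- Record shoot dry weight, a good proxy for fixation on nitrogen-free feed, though cytokinin can affect growth directly.

Compare photo and hand counts on about twenty plants first, including the highest dose, where tiny or clustered nodules are easily missed. If counts and treatment rankings agree, reserve full dissection for the hits.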